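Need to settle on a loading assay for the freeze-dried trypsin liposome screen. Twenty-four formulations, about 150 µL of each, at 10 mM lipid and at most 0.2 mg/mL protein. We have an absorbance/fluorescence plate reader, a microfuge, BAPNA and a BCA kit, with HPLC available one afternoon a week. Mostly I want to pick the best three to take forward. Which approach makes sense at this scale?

I'd use BAPNA on the plate reader, with and without detergent, and rank by protected active trypsin. BCA is a poor fit because 10 mM lipid interferes at such low protein levels, and it also counts enzyme killed by drying. Small liposomes won't pellet reliably in a microfuge either.

Rehydrate all samples identically. Use 10 µL per 200 µL well, with 1 mM BAPNA in isotonic Tris buffer at pH 8, with or without 0.5% Triton X-100. Duplicates use just 40 µL per formulation. Split them over two plates, each with trypsin standards with and without Triton, plus empty liposome blanks. Make the BAPNA stock in DMSO, keep final DMSO to about 2%, and dilute into warm buffer to avoid precipitation.

Read at 405 nm for 30 to 60 minutes at 25 °C, extending the run if slopes are shallow. Convert slopes to concentrations, then subtract intact from lysed. Try one formulation first to check the signal and that Triton clears it.

Some freeze-dried liposomes admit small substrates, making that difference read low. Yours may not, so check a few with excess soybean trypsin inhibitor, which should stay outside. Activity that survives it but disappears with Triton plus inhibitor is protected trypsin. If that's substantial, add inhibitor wells throughout and subtract only the inhibitor-sensitive part of intact activity from lysed.

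If free trypsin dominates, the difference will be noisy, so pass 50 µL through a small Sepharose CL-4B spin column first. If the signal is too weak, switch to a fluorogenic trypsin substrate.

Retest the best five or six before choosing three, and save HPLC for those, where total protein after separation will distinguish poor loading from inactivation.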